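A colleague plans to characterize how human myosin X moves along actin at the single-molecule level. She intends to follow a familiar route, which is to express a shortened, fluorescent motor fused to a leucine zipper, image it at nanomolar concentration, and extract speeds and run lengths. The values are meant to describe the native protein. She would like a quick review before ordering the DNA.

A zippered fragment is the usual first choice, because a micromolar dimerization Kd and an inhibitory tail seem to exclude runs by the intact protein. For human myosin X, that inference fails. The freshly diluted full-length motor is processive on both filaments and fascin bundles, with no cargo or artificial dimerization. Since she wants native behaviour, she should measure it directly.

She should co-express full-length myosin X, tagged at its N-terminus with monomeric mWasabi, with calmodulin in the baculovirus system. From a stock near 10 µM, she should dilute to 7 nM right before filling the chamber. The motility buffer should be at pH 7.0 and contain 0.5 µM calmodulin and 50 mM KCl. TIRF at 30 °C then gives runs at 1 mM ATP and resolvable steps at 2 µM ATP.

Her original design remains useful if she needs a truncation, or if the intact protein drives gliding but yields no runs. Residues 1–938 with a flexible 19-residue linker and zipper serve well then. My recommendation is to change the order to full-length.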